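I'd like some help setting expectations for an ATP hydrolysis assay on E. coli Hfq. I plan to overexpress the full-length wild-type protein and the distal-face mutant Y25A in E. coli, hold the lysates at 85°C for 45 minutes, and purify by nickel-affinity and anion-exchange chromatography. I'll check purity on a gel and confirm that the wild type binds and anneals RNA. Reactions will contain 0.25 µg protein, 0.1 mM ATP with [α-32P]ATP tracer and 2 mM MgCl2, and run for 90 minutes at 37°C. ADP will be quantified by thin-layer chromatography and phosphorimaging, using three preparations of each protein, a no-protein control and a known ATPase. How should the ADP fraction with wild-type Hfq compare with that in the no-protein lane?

Hfq is an Sm-like RNA chaperone, and it promotes annealing without needing ATP. Its distal face has pockets that bind the adenines of A-rich RNA, with Tyr25 stacking against the base, so ATP can bind there too. However, Hfq lacks the Walker motifs or other recognisable catalytic machinery of an ATPase, and holding the adenine does little to activate the terminal phosphate.

Could 45 minutes at 85°C destroy a real activity and give you a false negative? That would require lasting damage to a catalytic site while the rest of the protein stayed functional. The Hfq ring is exceptionally heat-stable, which is why this purification works, and the nucleotide pocket is part of the same fold that binds RNA. If your preparation binds and anneals RNA, there is little reason to suspect such damage. The heating mainly removes host proteins, including ATPases that could give a false positive, so I would keep it.

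With the label on the α-phosphate, hydrolysis will appear as a labelled ADP spot. Your known ATPase should give a strong one, while the no-protein lane will show a little ADP from the tracer stock and spontaneous breakdown.

Expect the ADP fraction with wild-type Hfq to be essentially the same as in the no-protein lane, probably a few percent or less depending on the tracer. Y25A should sit at that same background across all three preparations.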